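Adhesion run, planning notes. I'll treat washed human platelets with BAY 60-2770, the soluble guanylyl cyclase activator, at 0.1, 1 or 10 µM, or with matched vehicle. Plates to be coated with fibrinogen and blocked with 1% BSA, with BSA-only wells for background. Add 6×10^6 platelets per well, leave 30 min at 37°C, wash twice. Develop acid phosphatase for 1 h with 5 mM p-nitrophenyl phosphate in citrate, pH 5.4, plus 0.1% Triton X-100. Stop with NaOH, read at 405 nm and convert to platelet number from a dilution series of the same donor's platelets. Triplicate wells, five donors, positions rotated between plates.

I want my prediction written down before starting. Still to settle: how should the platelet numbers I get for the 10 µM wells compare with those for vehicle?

BAY 60-2770 activates oxidised or haem-free soluble guanylyl cyclase, raising cGMP. Protein kinase G then restrains calcium signalling and integrin αIIbβ3 activation. Platelets can attach to immobilised fibrinogen without prior activation, but spreading and firm attachment depend on signalling, so treated platelets should be more easily washed away.

Could the drug lower the colour by inhibiting acid phosphatase itself? Free drug is removed in two washes, and whatever remains in the platelets is greatly diluted on lysis. It would have to be a potent inhibitor of an unrelated enzyme, working against 5 mM substrate, and I have no reason to expect that. Absorbance should still track platelet number, and the donor's dilution series will convert it properly.

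My prediction is that, after subtracting the BSA background, the 10 µM wells will contain clearly fewer platelets than the vehicle wells. Inhibition should be partial, varying in size between donors and probably greatest at this top concentration, and it will reflect a real reduction in adhesion.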